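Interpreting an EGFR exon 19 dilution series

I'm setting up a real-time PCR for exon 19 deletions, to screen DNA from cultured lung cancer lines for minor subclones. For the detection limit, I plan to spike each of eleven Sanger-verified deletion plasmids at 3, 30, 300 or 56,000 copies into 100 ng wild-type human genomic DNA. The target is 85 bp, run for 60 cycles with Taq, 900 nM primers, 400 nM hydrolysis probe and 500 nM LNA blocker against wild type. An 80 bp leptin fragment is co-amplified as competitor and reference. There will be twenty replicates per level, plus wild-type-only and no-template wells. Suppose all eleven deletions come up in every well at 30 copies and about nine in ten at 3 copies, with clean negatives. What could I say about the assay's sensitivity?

A haploid human genome weighs about 3.3 pg, so 100 ng supplies roughly 30,000 wild-type EGFR copies. Your 30-copy level is therefore about 0.1% mutant alleles, and your 3-copy level about 0.01%.

At an average of three copies per well, Poisson sampling leaves about 5% of wells with no mutant template. Even a perfect assay would detect only about 19 in 20, so nine in ten is close to the sampling limit.

Could plasmids flatter the assay? They would if they were tested in a cleaner background, or if the genomic target were too damaged or inaccessible to copy. Here they already face the full load of genomic DNA, the blocker and the leptin competitor. DNA from cultured cells is far longer than 85 bp, and once denatured it offers the same sequence to the primers. A small difference in early copying might shift the threshold cycle slightly, but over 60 cycles it would hardly change whether a well turns positive. The clean wild-type and no-template wells support reading those positives as real.

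You can report that all eleven deletions were detected in 20 of 20 replicates at 30 copies in 100 ng, or about 0.1% mutant alleles, with about 90% detection at three copies, or 0.01%. The 95% detection limit lies between those levels, probably near the lower one, and 0.1% is a sound, conservative sensitivity to quote for screening your lines.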